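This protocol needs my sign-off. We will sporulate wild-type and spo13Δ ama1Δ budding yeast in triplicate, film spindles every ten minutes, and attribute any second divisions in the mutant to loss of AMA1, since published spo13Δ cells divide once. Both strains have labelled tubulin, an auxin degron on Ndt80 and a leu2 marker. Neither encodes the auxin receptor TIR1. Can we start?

Stray auxin triggering degradation is the obvious worry, but without TIR1 that route is closed.

I am less comfortable that we are treating a rebuilt protein as the original, right beside the genes being tested. Tagging can itself diminish a protein, and a cell with its other controls intact may hide a deficit that changes a mutant's fate. Matching the strains for the tag won't even that out.

Ndt80 and Ama1 regulate each other, so this is just where I should expect trouble. Indeed, the uninduced degron can bring Ndt80 down about tenfold. Our wild type would look reassuring, while something like half of spo13Δ cells could divide twice with AMA1 still present. We would announce a rescue by a deletion that, with native Ndt80, doesn't restore the second division.

I won't sign until the tag is tested like any other mutation. We need tagged spo13Δ and untagged spo13Δ ama1Δ first, then the rest of the four genotypes in both backgrounds. We also need an uninduced, stage-matched blot with anti-Ndt80, as anti-tag cannot show the normal level. The analysis must subtract spo13Δ from the double mutant within each background, and describe any gain confined to tagged cells as a combined effect of tag and deletion.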